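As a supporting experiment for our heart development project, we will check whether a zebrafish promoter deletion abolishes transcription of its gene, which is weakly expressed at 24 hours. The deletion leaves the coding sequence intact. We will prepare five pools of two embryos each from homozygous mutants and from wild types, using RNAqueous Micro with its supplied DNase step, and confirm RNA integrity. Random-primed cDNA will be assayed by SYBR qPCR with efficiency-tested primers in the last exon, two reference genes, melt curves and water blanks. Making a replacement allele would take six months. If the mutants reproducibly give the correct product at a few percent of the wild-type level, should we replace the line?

The decision depends on what template produces that residual signal. Melt curves and the correct product argue against primer dimers, and clean water blanks argue against contaminated reagents. Your integrity checks, efficiency tests and reference genes make a loading or amplification artifact unlikely. None of these, however, shows that the template was RNA.

Some genomic DNA comes through a silica column with the RNA, and DNase treatment reduces it without guaranteeing its removal. Whatever survives passes through reverse transcription into the qPCR. Because your primers sit within the last exon, which the deletion leaves intact, mutant genomic DNA gives exactly the same product and melting peak as cDNA. The water blanks never contain this DNA, and abundant reference transcripts would barely register it.

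The amounts could easily matter. Every diploid cell contributes two copies of the target, whereas a weak transcript confined to a small tissue may average less than one copy per cell across the embryo. If wild types yielded one cDNA copy per cell, survival of just 1% of the genomic DNA would give about 2% of the wild-type signal. Five identically prepared pools could reproduce that background quite faithfully.

The signal could also be real RNA, from an alternative start site, upstream readthrough or, if the mothers were heterozygous, lingering maternal transcript. These have different implications for the allele, but they are only worth pursuing once DNA is excluded.

Do not replace the line on this result, because there is a substantial risk of spending six months on DNA carryover. Run a matched no-reverse-transcriptase control from each RNA pool. If it accounts for the mutant signal, keep the line and report no transcript detectable above background. If the signal requires reverse transcription, describe the allele as strongly reducing expression, which may still be enough for a supporting experiment.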